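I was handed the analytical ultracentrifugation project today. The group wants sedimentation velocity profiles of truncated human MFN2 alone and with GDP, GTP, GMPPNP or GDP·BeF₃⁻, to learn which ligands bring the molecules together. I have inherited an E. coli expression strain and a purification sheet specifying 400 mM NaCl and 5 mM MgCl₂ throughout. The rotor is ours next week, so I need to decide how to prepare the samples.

I should purify in high salt without magnesium, and restore magnesium only at gel filtration. Following the inherited sheet would leave bacterial nucleotide on MFN2, whose dimers outlast hydrolysis. My sample with no added ligand would then sediment mainly as dimer, leaving little shift for any ligand to produce. The centrifuge cannot tell me when a dimer formed.

That means 1 M NaCl for breaking the cells and for the whole Ni-NTA step, followed by a night of dialysis at 800 mM. I will stay at 4 °C in pH 7.5 HEPES with 2.5 mM β-mercaptoethanol. The final column moves the protein into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

I want a starting species of about 50 kDa, but that could still contain GDP, so I also need HPLC of a denatured portion. If nucleotide lingers, I can try longer washing and dialysis, although that remedy is untested.

Once the baseline is clean, I will incubate 50 µM protein with each ligand at 500 µM for two hours at room temperature.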